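A proliferation assay is meant to reveal whether a compound makes cells divide. Purified rat insulin-producing cells divide when given glucocorticoids early, but after about a week without serum they can stop responding, though still alive. Nobody knows why. More generally, a test measures cells as their recent past has left them, so a negative result may belong to the preparation.

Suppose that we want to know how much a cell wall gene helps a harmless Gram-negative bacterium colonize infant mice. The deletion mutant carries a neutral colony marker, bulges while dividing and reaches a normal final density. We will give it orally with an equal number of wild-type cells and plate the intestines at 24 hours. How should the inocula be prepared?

These cells also spend time in culture before their test, and the state acquired there can outlast the transfer. Time in the flask corresponds to the days before dosing, and colonization to the drug response. The direction of error has to be known separately: some shape mutants look normal in stationary phase, and then colonize almost normally. A roughly fiftyfold deficit can appear as less than twofold, although how commonly is unknown.

An overnight inoculum could therefore make an important gene seem dispensable. With the rat cells one simply starts early, but here both states are informative, so run one arm with both strains stationary and another with both exponential. Choose harvest times from each strain's growth curve, inspect the actual inocula, and match viable doses by plating. For each mouse, divide the recovered mutant-to-wild-type ratio by the inoculated ratio. Compare the logarithms of these competitive indices between arms, and call the gene's contribution small in this model only if both indices are near one.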